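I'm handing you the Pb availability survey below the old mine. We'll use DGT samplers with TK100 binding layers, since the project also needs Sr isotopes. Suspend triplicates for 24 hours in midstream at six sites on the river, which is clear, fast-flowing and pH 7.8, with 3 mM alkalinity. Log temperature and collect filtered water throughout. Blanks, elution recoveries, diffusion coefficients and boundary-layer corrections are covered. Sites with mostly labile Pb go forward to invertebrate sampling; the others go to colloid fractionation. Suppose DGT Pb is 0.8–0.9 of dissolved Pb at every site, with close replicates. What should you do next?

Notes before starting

Before assigning sites, I want to know whether 0.8–0.9 could appear in a river whose Pb was mostly unavailable. Close replicates won't settle that, because a shared bias would reproduce just as well.

The binding layer is the unusual part. TK100 takes up Sr as well as Pb, and water with 3 mM alkalinity probably carries plenty of calcium to compete. However, the crown ether holds Pb much more strongly than Sr, and the exposure is only a day. More decisively, competition or saturation would reduce Pb accumulation and make it look less labile. That would have been a serious alternative explanation for a low ratio, but it cannot manufacture a high one.

Could colloids be passing as labile metal? Mine drainage can produce iron oxide particles that carry Pb through a filter. Those diffuse through the gel far more slowly than small dissolved species, if they enter at all, so they could hardly deliver nearly the full expected flux. At pH 7.8 and this alkalinity, much of the truly dissolved Pb should be carbonate complexes, which dissociate quickly enough to be collected. High lability is chemically reasonable here. It doesn't mean mostly free ion, but our selection rule doesn't require that.

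The denominator could also flatter the ratio if the water samples missed a Pb pulse that the samplers caught. But filtered water is collected throughout the deployment, and missed pulses would hardly land all six sites in the same narrow range. Clear, fast water also gives little opportunity for sediment to settle on the windows and feed them extra metal. With blanks, recoveries and diffusion corrections already handled, the remaining 10–20% could be ordinary measurement uncertainty or a small, slowly exchanging fraction. Neither changes the classification.

I'm confident that the filtered Pb is mostly labile under the conditions sampled. I'll send all six sites forward to invertebrate sampling, with no colloid fractionation and no repeat deployment using a different binding layer.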